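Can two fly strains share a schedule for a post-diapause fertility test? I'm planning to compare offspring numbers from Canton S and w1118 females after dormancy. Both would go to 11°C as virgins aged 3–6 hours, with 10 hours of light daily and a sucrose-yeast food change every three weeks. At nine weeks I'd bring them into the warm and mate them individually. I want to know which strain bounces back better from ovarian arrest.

Your strains wouldn't both be starting from arrest. Even unwarmed, about half of Canton S females have yolk at nine weeks, just as at one or two. Their deep arrest comes at three weeks, when fewer than 10% do. In w1118, yolk keeps becoming more frequent and is already around 40% by then.

Dissect spare vials of each strain at 1, 2, 3, 6, 9 and 12 weeks to choose your dates. If that's too costly, rewarm at three weeks, report starting yolk incidence, and describe only the Canton S result as recovery from deep arrest.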